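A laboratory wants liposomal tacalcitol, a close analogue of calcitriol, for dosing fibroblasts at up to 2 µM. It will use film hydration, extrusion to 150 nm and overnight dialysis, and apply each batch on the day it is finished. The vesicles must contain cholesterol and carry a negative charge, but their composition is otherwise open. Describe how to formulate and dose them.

Model answer: Shelf life, usually the first consideration, matters little for batches used at once.

The open choice is the matrix in which a small molecule must stay dissolved while its surroundings are exchanged. Highly ordered materials tend to reject foreign molecules, so the sturdiest carrier may carry the least.

Choosing saturated DSPC for robustness could thus cost most of the tacalcitol, and doses calculated from input would understate its potency. This is an inference from calcitriol, whose poor loading is probably due to such ordering.

DSPC/cholesterol liposomes retain about 2% of calcitriol, irrespective of charge, whereas unsaturated DOPC gives about 60% with little shift in size or zeta potential. Start, therefore, with DOPC, cholesterol and DSPG, at about 50 µg of drug per mg of lipid. Establish tacalcitol's own retention by reversed-phase chromatography of drug and lipid before extrusion and after dialysis, adjusting for volume. Dose by measured content, with free drug and lipid-matched empty vesicles as controls.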